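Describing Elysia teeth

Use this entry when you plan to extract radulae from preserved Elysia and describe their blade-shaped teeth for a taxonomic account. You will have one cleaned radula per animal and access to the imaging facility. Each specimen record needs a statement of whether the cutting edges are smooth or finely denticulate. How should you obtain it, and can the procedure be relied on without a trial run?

1. Dry and gold-coat the radula for scanning electron microscopy at 15 kV. Light microscopy can miss fine denticles.
2. Capture an overview, so that you can locate teeth relative to the active one.
3. Compare active and descending teeth. In Elysia aowthai, one radula can hold both edge types, for unknown reasons. On scant evidence, an older tooth can be denticulate while the active one looks smooth.
4. If all look smooth, examine every clean, intact edge visible in both limbs, and state your coverage. A few smooth teeth cannot demonstrate absence.
5. Describe and illustrate any mixture with tooth positions, because either state alone would misrepresent the animal.
6. In the E. japonica complex, or wherever an individual's teeth vary, never divide species by denticulation alone. Add tooth tips, pericardium, dorsal sinuses and DNA.

The imaging conditions work, and one clearly denticulate tooth proves that the animal makes denticles. Neither needs a trial. Whether other species, populations or diets give mixed radulae is unsettled, but these steps check that. Apply them from your first specimen.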